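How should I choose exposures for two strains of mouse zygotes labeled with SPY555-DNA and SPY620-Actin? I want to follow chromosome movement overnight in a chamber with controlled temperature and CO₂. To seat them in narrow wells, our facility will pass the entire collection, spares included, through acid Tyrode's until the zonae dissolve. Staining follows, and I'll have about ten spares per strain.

Overnight pH drift would be the usual worry, but your chamber's CO₂ control covers it.

Choosing settings on spare specimens can mislead when the spares have skipped a step that changes brightness. With these dyes, zona removal reportedly makes mouse zygotes label much more strongly, though nobody knows why. An exposure chosen on intact spares can therefore saturate stripped embryos.

That error requires two different preparations, and you have only one. Your spares will have had the same acid treatment and lost the same coat as the zygotes you film, so whatever gain occurs will already be in the pilot.

Use an ordinary pilot, then. Stain the spares as you will the rest, and find the lowest exposure that shows both strains clearly, with room for chromosomes to brighten as they condense. Carry those settings straight into the experiment.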